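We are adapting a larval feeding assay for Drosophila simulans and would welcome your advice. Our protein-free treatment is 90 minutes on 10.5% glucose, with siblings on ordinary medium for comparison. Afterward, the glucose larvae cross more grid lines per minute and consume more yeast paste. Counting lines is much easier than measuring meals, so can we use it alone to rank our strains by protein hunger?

Concentrated sugar can leave larvae short of water as well as protein. Your glucose is 105/180 = 0.58 M, matching 20% sucrose, which roughly doubles drinking in D. melanogaster. Extra yeast eating therefore cannot explain the line crossings.

Before ranking strains, give treated larvae 15 minutes on plain water, then compare their crossings with those of fed siblings and siblings still on glucose. Keep rinses equally brief. Recovery without protein would mean your count tracks water balance. Test yeast consumption separately in the same way. Your species and sugar differ, so recovery needs checking directly.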